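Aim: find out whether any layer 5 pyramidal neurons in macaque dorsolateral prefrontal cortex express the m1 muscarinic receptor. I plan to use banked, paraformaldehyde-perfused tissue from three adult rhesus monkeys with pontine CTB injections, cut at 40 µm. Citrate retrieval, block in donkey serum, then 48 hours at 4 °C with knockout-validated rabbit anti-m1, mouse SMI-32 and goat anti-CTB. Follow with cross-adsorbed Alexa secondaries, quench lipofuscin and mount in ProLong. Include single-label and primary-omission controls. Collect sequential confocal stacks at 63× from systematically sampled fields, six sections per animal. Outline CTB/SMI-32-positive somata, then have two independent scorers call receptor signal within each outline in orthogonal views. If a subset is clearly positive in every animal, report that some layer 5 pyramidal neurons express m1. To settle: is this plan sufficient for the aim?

Showing that some neurons express a receptor requires convincing positive cells, but it does not require finding them all. Antibodies may penetrate a 40 µm section unevenly, banked tissue may have lost some antigen, and the tracer will label only part of the corticopontine population. These limitations mainly lower the count. Even a rough yield of five to ten identified cells per section gives 30 to 60 per animal, enough to reveal a moderately common subset.

False positives matter more. Receptor in surrounding dendrites or terminals could appear to belong to a soma. However, a high-aperture 63× objective resolves roughly 0.25 µm laterally and 0.8 µm axially, against a cell body roughly 15 to 25 µm across. Each soma therefore spans many independent optical planes. A thin rim of signal might remain ambiguous, but cytoplasmic labelling, expected as the receptor is made and trafficked, can be located confidently in orthogonal views.

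Lipofuscin is abundant in adult primate neurons and could mimic intracellular puncta, but it is quenched, and the primary-omission sections will reveal any remainder. Bright CTB or neurofilament fluorescence could overwhelm a weak receptor channel, yet sequential acquisition and single-label controls address that. The three primaries come from different hosts and are detected with cross-adsorbed secondaries. Knockout validation was presumably performed in mice, leaving a small possibility of different cross-reactivity in macaques, but the receptor is highly conserved and nothing stated suggests such a problem.

Cell identity is also secure. SMI-32 alone would include layer 3 pyramidal cells, but cortical projections to the pontine nuclei arise from layer 5, so CTB supplies the missing distinction. The injection lies centimetres away, far beyond plausible local diffusion. Sampling only this projection class would distort a prevalence estimate, but none is being claimed.

The plan is very likely sufficient and should go ahead as written. Clearly positive cells in all three animals would support the stated conclusion with little risk of misleading.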